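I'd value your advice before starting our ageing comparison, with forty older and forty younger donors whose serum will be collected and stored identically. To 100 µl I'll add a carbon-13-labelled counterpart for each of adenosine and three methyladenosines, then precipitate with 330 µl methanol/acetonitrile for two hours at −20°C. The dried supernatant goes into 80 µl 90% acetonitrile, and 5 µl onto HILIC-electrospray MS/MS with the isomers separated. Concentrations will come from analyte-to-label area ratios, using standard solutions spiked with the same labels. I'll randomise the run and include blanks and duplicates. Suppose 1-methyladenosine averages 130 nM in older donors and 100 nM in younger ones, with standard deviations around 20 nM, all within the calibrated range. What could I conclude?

If this comparison proved wrong despite clean blanks and agreeing duplicates, the cause would have to act reproducibly on serum while sparing the standards. Ion suppression is one candidate, since precipitation leaves salts and phospholipids that are absent from solvent calibrators. However, each carbon-13 standard co-elutes with its analyte and is suppressed in the same proportion. Because it is added first, it also shares losses during precipitation and redissolution. A false result would require the analyte-to-label ratio to shift by 30% in one age group, whereas any residual effect is likely to be a few percent.

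A second candidate is the Dimroth rearrangement of 1-methyladenosine to N6-methyladenosine, which separating the isomers would not undo. This is favoured by alkali and heat, so it should be slight during cold precipitation and gentle drying. The labelled compound also rearranges at the same rate, preserving the 1-methyladenosine ratio.

That leaves the period before the label is added, which none of the analytical controls can see. Adenosine is rapidly formed, taken up and deaminated in drawn blood, so its serum value may poorly reflect the circulation. However, 1-methyladenosine is much more stable, and identical collection and storage leave little reason for a 30 nM artefact confined to one group.

The supported conclusion is that serum 1-methyladenosine is about 30% higher in these older donors. The 30 nM difference has a standard error of about 4.5 nM, giving a 95% confidence interval of roughly 21 to 39 nM. At 1.5 standard deviations, it is a clear group difference, although individuals will overlap. This is an association with age, and does not by itself show increased RNA methylation or turnover. The nucleoside is cleared by the kidneys, so creatinine or cystatin C would help establish whether lower clearance explains the rise.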